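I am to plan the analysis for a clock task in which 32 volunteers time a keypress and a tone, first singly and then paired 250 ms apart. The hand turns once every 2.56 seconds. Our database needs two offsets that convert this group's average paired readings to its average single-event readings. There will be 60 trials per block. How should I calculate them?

I will be reducing many trials to one number, and those trials may be of different kinds. When a few move a long way and the rest stay put, their average misleads anyone who takes it to describe the typical trial.

Clock tasks allow this. If people report the wrong event on 4% of trials, each mean moves inward by about 4% of 250 ms, or 10 ms. That looks just like binding, the perceived drawing together of action and outcome, and a claim about perception would need trial-level models to separate the two.

But these offsets only convert one average into another for the same people. A difference of means does that exactly, whatever produced the individual readings. Any wrong-event reports belong in the offset, because they are also in the average being converted.

I will subtract each volunteer's baseline mean error from their paired mean error, separately for keypress and tone, average across volunteers, and enter the results as shifts in reported time.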